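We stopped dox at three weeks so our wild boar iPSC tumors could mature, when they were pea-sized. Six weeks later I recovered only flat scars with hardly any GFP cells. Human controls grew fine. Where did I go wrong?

My best bet is that your cells still depended on the transgenes, and dox came off too early and for too long. This dependence is common in pig iPSCs, and even established tumors can shrink within days of withdrawal. A pea-sized lump at three weeks may also be largely matrix and host tissue.

To check, withdraw dox in culture for one to two weeks, measure endogenous OCT4 and NANOG, and make embryoid bodies. Colony collapse supports dependence, while embryoid bodies that survive and differentiate suggest better timing could rescue the assay.

Next time, give 2 mg/mL dox in drinking water until tumors approach 10 mm, within your approved limits, allowing roughly seven weeks. Collect one then to confirm donor tissue, and the others a week after withdrawal, when all three germ layers can already be detectable. Your line's timing may differ, so measure daily and harvest sooner if they fall to 5 mm. Stain for βIII-tubulin, smooth muscle actin and SOX17 alongside a donor marker. Keep a couple of mice on dox for comparison.

If those regress too, suspect poor engraftment or rejection, although your human controls make a host problem less likely. Use 5 to 10 million cells in 50% Matrigel in NSG mice. If only the withdrawn grafts fail, try tapering dox or another clone, with embryoid bodies as your fallback evidence for three germ layers.

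Also check whether your GFP is dox-driven, since surviving cells would then go dark. Pig-specific PCR on the scars can reveal cells that GFP missed.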